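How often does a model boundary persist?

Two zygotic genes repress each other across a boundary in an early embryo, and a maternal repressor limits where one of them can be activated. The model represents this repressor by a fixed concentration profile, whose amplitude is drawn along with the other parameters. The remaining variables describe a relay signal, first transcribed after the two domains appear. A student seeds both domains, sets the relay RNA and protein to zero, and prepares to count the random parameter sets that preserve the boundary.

Before accepting zeros, ask whether any belongs to a regulator the embryo already contains. If so, its artificial build-up can let cells slip into the wrong stable state, and its subnetwork should start at a steady state solved for each parameter set. In this model, the maternal repressor is a fixed profile and acts at full strength from the first instant. The two domains are seeded, and the relay really is absent at this stage. Nothing has to catch up artificially, so the student should run the screen with the proposed starting values.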